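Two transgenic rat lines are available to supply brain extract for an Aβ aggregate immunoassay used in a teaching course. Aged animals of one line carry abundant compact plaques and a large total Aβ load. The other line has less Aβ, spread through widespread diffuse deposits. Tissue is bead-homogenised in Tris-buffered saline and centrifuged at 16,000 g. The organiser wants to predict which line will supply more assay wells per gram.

The reading arises from whatever aggregates leave the tissue, survive the spin and bind the antibodies. Divide the detectable material into small aggregates S, loose deposits L and dense cores K. Homogenisation probably disperses a fraction f of L into large fragments that remain suspended at 16,000 g, while K mostly pellets. Ultracentrifugation at 100,000 g removes the fragments too. The supernatant concentrations are therefore roughly:

C16 = S + fL

C100 = S

Total Aβ can be dominated by K, which appears in neither expression. Rapid aggregation into loose deposits can lower S while raising L, so the diffuse line may lead at 16,000 g and trail at 100,000 g. For this course, it is the first candidate.

Subtracting and dividing by C16 gives the sedimentable share, 1 − C100/C16. Measure it by splitting each supernatant, ultracentrifuging one part and assaying dilution series of both. Then rank the lines by 16,000 g supernatant volume per gram multiplied by the dilution factor giving the target signal. This picture rests on limited mouse evidence, so let that pilot decide for rats.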